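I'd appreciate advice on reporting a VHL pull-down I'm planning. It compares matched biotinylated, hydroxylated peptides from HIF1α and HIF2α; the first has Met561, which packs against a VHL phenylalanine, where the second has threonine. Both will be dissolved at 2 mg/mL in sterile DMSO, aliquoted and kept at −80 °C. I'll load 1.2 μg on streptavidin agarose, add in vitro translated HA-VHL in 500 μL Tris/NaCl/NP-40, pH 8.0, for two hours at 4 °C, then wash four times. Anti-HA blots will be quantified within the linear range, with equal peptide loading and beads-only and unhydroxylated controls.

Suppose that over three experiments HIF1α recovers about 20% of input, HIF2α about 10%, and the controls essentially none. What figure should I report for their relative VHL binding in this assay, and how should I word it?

In this pull-down, the immobilised peptide captures VHL mainly through its hydroxyproline, with neighbouring residues adjusting the strength of the interaction. The band you measure is the VHL that bound during the incubation and stayed on through four washes. With equal peptide loading and a linear blot, the ratio of the bands is a fair measure of relative recovery, and the blank controls show that capture depends on the hydroxylated peptide.

Since only HIF1α has methionine at that position, it is reasonable to wonder whether DMSO could oxidise it to the sulfoxide and distort the comparison. That reaction needs strong acid, particularly with halide, or heat to proceed at a useful rate. Aliquots frozen at −80 °C should undergo very little of it, and your 1.2 μg is only 0.6 μL of stock, so even if all that solvent carried over, it would be about 0.1% of a cold, pH 8 binding reaction. Oxidation would also be expected to weaken the methionine's packing against phenylalanine and lower HIF1α recovery, so it is no explanation for HIF1α binding more. Your storage plan is fine.

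Report the difference as about twofold. Calculate the HIF1α/HIF2α ratio within each experiment, then give the mean and spread of the three ratios and show the individual points. Suitable wording would be:

"The hydroxylated HIF1α peptide recovered approximately twice as much HA-VHL as the corresponding HIF2α peptide (about 20% versus 10% of input; n = 3 independent experiments). Binding to unhydroxylated peptides and to beads alone was negligible."

If you prefer a normalised graph, set HIF1α to 100%, which puts HIF2α at about 50%. Label the axis "relative VHL binding" or "HA-VHL recovered (% of input)", since those describe what the assay measures, and reserve "affinity" for a measured dissociation constant.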